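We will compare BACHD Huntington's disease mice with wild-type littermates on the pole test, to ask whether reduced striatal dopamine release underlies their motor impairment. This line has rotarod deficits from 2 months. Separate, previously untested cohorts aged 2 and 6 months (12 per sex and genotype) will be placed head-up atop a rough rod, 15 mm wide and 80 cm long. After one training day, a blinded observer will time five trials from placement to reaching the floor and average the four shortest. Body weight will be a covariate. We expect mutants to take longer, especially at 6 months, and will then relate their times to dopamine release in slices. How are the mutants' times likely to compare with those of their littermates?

The rotarod deficit makes slower times seem natural, but that depends on whether poor coordination actually lengthens a trip down this pole. Your separate cohorts remove carryover between ages, littermates control for background, and blinding covers observer bias. A single training day could leave some learning difference, although it should at least familiarize both groups with the task.

The transgene does something else that matters here, though. BACHD mice become substantially heavier and fatter than their littermates, particularly by 6 months. On a rotarod, extra weight and poor grip both worsen the score. On a vertical pole, they make it harder to brake. A capable mouse turns and climbs down under control, while a heavy, impaired one may hurry, slide or drop, and so reach the floor sooner. The rough surface helps, but it does not guarantee that such a mouse can hold its weight over 80 cm.

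Your scoring would reward that failure. Timing from placement to the floor combines turning, which may be slower in mutants, with descent, which may be faster, and nothing you describe requires a proper turn or controlled climbing. Keeping the four shortest trials then retains any slides while discarding the trial most likely to show hesitation.

Would the weight covariate rescue the comparison? It can adjust for a smooth relationship between weight and time where the groups overlap. Here weight is partly a consequence of genotype, overlap may be limited, and sliding is a different behavior from climbing. Adjustment cannot tell you whether a short time reflects skill or loss of control. That ambiguity would carry into the slice comparison, where lower dopamine release could even appear to accompany better performance.

I would therefore not count on the mutants being slower. My expectation is that their times will be similar to or shorter than those of their littermates, with a reversal most plausible at 6 months, despite real motor impairment, though labs have had mixed results on whether impaired mice descend faster. Keep the cohorts, but film the trials so that you can time turning and descent separately, and score slides, falls and failures to turn as failures across all five trials. Use those measures for the comparison with dopamine release.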